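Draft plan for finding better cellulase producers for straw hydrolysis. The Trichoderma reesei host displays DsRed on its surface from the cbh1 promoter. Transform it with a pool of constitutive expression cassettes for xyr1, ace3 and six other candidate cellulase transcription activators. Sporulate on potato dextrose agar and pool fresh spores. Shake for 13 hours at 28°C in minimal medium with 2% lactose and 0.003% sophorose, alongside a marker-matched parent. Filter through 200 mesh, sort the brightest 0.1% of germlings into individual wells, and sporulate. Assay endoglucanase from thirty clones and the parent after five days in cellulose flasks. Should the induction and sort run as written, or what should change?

We should start with the sugars, since lactose feeds the germlings as well as inducing them. An activator that improves lactose use could make a germling larger at 13 hours, and so brighter without making more enzyme per unit of biomass. But growth on lactose and cellulase expression share regulators, so that bias runs partly in our favour. Sophorose at 0.003% adds negligible carbon. Could it saturate the promoter and hide differences? Activator supply can still limit an induced promoter, and we want strains that excel when induced, as they will be on straw.

The potato dextrose agar brings glucose, which represses cbh1, although constitutive activators might load some spores with DsRed beforehand. That signal would still reflect the activity we want, and the medium should dilute any residual glucose to little consequence. Pooling favours heavy sporulators, which costs some diversity but does not create false producers.

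DsRed itself matures slowly, so we will be reading early expression, but every germling gets the same time and we only need a ranking. Waiting longer would give us tangled hyphae. The reporter also passes through the secretory pathway, a useful feature here, and its anchor should keep most signal on the cell that made it. The mesh, at roughly 75 micrometres, removes clumps while passing short germlings. Some doublets will get through, which ordinary scatter gating handles.

Finally, the cassettes bring a marker and random insertion effects. The matched parent covers the marker, and a lucky insertion is still a better producer, since we are not yet assigning causes. The brightest 0.1% will include flukes, and cbh1 is only a proxy for endoglucanase, but thirty cellulose flasks measure that activity directly.

We should run the induction and sort as written. I am fairly confident that it will enrich for better producers, and the planned flask comparison will show which clones really are.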